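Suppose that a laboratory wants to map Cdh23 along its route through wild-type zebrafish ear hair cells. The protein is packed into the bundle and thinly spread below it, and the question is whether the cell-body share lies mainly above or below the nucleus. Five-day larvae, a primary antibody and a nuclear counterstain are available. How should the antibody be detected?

The region to be mapped is the one with the least material. Any detection threshold erases dilute regions first, making a protein appear more confined than it is. Here the map would shrink to the bundle, leaving nothing to compare on either side of the nucleus.

This is what a fluorophore-conjugated secondary does with Cdh23, even in healthy cells. The cell-body pool requires amplification. Incubate with biotinylated secondary at 1:250 overnight, then avidin-biotin-peroxidase complex for 25 minutes, then fluorescent tyramide at 1:50 for about 20 minutes, washing between reagents. Stop before the signal plateaus, and verify that it falls in Cdh23-deficient larvae and without primary. Collect sections about 0.8 µm thick through whole cells. Because tyramide resolves fine puncta poorly, compare broad zones above and below the nucleus.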